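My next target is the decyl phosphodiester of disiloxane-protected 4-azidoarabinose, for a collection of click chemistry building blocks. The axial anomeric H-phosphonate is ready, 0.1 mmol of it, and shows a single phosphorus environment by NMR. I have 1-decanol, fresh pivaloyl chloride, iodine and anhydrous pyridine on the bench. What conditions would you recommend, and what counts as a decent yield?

Put the pyridine away and fetch 2,6-lutidine. Pyridine can expel this sugar's activated phosphorus group, making the N-glycosyl pyridinium salt a major by-product, while lutidine's bulk discourages that substitution.

Combine the dried salt with 0.45 mmol of decanol in 2 mL of lutidine, then slowly add 0.45 mmol of pivaloyl chloride. When ³¹P NMR shows completion, at around 22 hours, give it an hour at 0 °C with 0.15 mmol of iodine in 1 mL of lutidine/water (50:1). About 40% is decent, although the advantage over pyridine has not been quantified.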